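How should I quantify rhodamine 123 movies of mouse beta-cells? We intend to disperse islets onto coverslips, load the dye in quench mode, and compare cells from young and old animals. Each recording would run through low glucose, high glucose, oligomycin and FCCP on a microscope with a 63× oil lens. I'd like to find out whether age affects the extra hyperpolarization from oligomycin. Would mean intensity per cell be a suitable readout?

Measure the nuclei as well, which costs little with that lens. In INS-1E and INS-1 832/13 cells at high glucose, oligomycin reduces the fluorescence of the mitochondria themselves, so cell averages falsely suggest hyperpolarization. That hasn't been established in primary beta-cells, but nuclear brightness follows cytosolic dye and lets you tell the two apart.

For each age, pair a coverslip receiving 2 µg/mL oligomycin with one receiving vehicle, ending both with 1 µM FCCP. Follow mitochondrial brightness separately, perhaps by high-pass filtering, to catch any dimming. Use a maximum projection of those frames through time to choose nuclear areas that mitochondria never cross, then quantify them in the unfiltered movie after background subtraction. They should lose signal with glucose and gain it with FCCP. Otherwise, change to calibrated TMRM.

If nuclei and cell averages both decline more than with vehicle, hyperpolarization is supported, and you should calibrate before comparing its size between ages. If the averages decline over flat nuclei, don't count that as hyperpolarization, and base your age comparison on the nuclear traces.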